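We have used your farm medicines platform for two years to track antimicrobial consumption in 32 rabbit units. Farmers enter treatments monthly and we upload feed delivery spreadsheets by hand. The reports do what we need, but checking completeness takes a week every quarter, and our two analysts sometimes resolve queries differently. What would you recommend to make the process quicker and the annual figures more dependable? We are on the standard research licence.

I'd replace the quarterly check with a short monthly review of exceptions, and give both analysts one written rulebook.

Keep a grid of the 32 units by month, flagging missing treatment returns, missing feed uploads, duplicate dockets and unusual quantities. Ask farmers to confirm "no treatments" explicitly, so blanks never become zeros, and give mills one spreadsheet template.

Build the rulebook from last year's commonest queries, including which source wins and how to allocate feed spanning year end. Log decisions, and have both analysts independently resolve ten identical queries each quarter. Before freezing annual figures, reconcile them against prescriptions and supplier totals. If any unit's vet sells premix directly, include those sales, since they bypass the mill and farmers may not enter them.

I can't confirm whether the standard research licence includes reminders or automated imports, so ask support before considering an upgrade. A spreadsheet is enough at this scale.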